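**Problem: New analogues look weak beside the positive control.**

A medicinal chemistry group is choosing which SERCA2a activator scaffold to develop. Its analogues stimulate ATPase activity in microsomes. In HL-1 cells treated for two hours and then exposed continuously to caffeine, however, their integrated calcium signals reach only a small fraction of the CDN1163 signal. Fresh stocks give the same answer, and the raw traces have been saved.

**Likely cause:** The control may be exaggerating what activation looks like. While caffeine holds RyR2 open, the signal falls mainly through Na⁺/Ca²⁺ exchange (NCX). CDN1163 can prolong this fall dose-dependently, by tenfold or more at high doses, which enlarges the area and may raise the peak. Other activators can increase loading while still decaying within seconds.

**Remedy:**

1. Replace area with ΔF, the peak minus the baseline.
2. Divide by the mean vehicle ΔF on that plate and multiply by 100. Around 150% can be useful.
3. For each well, measure the time from the peak until half of ΔF is lost. If the trace ends first, give a lower bound.
4. Flag markedly slow wells and compare scaffolds at the remaining doses. Twice the vehicle time is an unvalidated starting cutoff that you should adjust to replicate scatter.
5. Keep CDN1163 only to show that amplitude responds to dose.

**Caution:** The slowing is known from limited conditions, so inspect your own control traces. Claiming NCX inhibition requires a direct measurement.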